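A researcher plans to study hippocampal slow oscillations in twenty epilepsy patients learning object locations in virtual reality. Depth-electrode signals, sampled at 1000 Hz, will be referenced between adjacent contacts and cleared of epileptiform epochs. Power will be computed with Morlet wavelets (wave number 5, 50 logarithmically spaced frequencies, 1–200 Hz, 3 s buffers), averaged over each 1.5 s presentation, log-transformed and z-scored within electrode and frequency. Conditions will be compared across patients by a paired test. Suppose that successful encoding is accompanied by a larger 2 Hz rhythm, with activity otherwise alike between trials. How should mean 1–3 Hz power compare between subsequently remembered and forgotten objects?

A 2 Hz Morlet wavelet with wave number 5 has a spectral standard deviation of about 0.4 Hz, so the rhythm falls well within the 1–3 Hz band, and the 3 s buffers adequately limit edge effects. Wavelets also register arrhythmic activity, so a shift in the 1/f background could mimic a stronger oscillation. That would require the background to differ between conditions, whereas here the trials are otherwise alike. Log transformation preserves the ordering of power values, and z-scoring applies the same rescaling to both conditions. Mean 1–3 Hz power should therefore be higher for subsequently remembered than for forgotten objects, with the largest difference near 2 Hz.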